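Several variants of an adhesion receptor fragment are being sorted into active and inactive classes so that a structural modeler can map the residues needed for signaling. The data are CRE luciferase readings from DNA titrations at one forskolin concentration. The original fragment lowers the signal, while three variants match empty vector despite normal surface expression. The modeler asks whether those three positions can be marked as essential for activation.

Luminescence follows cyclase output. At forskolin level f, write it schematically as vector signal B(f), plus Gs stimulation S(f), minus Gi inhibition I(f). Dividing by matched vector gives:

Fold = 1 + [S(f) − I(f)]/B(f).

A fold of one therefore requires only S = I, so these variants could be rebalanced and still active. Low background favors S and high background favors I, so retest at about 0, 5 and 50 µM forskolin. Then remove each term: pertussis toxin uncouples Gi/o to expose S, and Gαs/olf knockout exposes I if forskolin still works. Mark positions only if everything stays flat with working controls.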